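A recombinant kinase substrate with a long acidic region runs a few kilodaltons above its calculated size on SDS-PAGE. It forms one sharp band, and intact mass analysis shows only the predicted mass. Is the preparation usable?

Yes, it is usable. Acidic regions bind SDS poorly, so these proteins commonly run a few kilodaltons high, and sometimes much more. The intact mass is the reliable measure of size, and together with one sharp band it indicates a full-length, unmodified preparation.

Go ahead with the kinase assay, keeping two things in mind:

- Measure concentration by A280 with the calculated extinction coefficient, or by BCA if the protein lacks tryptophan and tyrosine, because Bradford can underestimate acidic proteins.
- Run a no-kinase sample beside your reactions, and judge any phosphorylation shift against that band.

Note the apparent size on the prep record so that the next person knows to expect it.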